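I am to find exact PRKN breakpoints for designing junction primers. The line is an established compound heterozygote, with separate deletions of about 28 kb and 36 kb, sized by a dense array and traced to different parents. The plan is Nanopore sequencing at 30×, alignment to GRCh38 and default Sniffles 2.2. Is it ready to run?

Default settings make me pause, because a built-in cutoff can silently remove a whole class of real signals. In metabolite mass spectrometry, an intensity filter can keep the main ions while dropping the faint companions needed to assign a mass.

Sniffles has a comparable weakness. Its depth requirement can eliminate a large deletion, leaving only the other allele's variant on the list. But that requirement begins above 50 kb, and both of mine fall comfortably below it, where ordinary calling works. With both alleles accounted for, I'm not hunting for an unknown.

The plan is ready. I'll keep the defaults, take the breakpoints from the two calls and design primers across each junction.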